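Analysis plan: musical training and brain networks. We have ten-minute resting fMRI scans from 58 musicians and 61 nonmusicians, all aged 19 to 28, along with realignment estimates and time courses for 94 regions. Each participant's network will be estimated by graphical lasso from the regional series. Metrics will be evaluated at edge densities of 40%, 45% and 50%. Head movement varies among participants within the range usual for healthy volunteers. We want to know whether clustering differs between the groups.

Motion is a prominent problem for graphical lasso metrics at about 5–25% density. In that range, the global signal should be regressed from each regional series before fitting, because entering it as another node leaves motion relationships as they were. Our lowest density is 40%, where graphical lasso alone shows few motion effects. We will therefore use the standard pipeline, with no global signal step.

1. We will regress drift, white matter signal, cerebrospinal fluid signal and 24 motion terms from every series. Those terms comprise six realignment parameters, their values one frame earlier, and the squares of all twelve.

2. We will fit graphical lasso to the 94 cleaned series, adjusting each participant's penalty until each target density is reached. We will record achieved densities to confirm that the groups are compared on equal numbers of edges.

3. We will calculate the mean clustering coefficient of each graph.

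4. As routine quality control, we will report the correlation between clustering and mean framewise displacement at each density. The robustness of dense graphs rests on limited evidence, and this will show whether it holds in our sample.

5. We will fit clustering ~ group + mean displacement + mean connectivity, defining the last term as the participant's average correlation over all region pairs. Edges will receive no separate adjustment, since that adds no clear benefit.

6. We will report the group coefficient and its confidence interval at all three densities. We will also give displacement by group, because adjustment can absorb a real difference if movement tracks musical training.

The adjusted coefficient will be interpreted in the ordinary way, as the group difference in clustering at these densities. Global regression would have little motion dependence to remove here and could itself distort the comparison.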